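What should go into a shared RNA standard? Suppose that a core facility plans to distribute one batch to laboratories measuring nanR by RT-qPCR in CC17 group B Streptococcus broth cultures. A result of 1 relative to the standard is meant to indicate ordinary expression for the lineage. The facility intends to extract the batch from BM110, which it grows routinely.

Each reported value is R = S/C, where S and C are the nanR-to-gyrA ratios of sample and standard. Ordinary samples give 1 only if C is ordinary.

About 90% of CC17 isolates carry SagCOH1II, which restricts incoming plasmids and, through methylation, raises nanR to a level H. The readily transformed BM110 lacks it and sits at a lower level, L. With BM110 as the standard, most samples give H/L, which exceeds 1. With a carrier, they give approximately H/H = 1.

Therefore, confirm carriage by PCR and prepare the batch from a carrier such as COH1.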